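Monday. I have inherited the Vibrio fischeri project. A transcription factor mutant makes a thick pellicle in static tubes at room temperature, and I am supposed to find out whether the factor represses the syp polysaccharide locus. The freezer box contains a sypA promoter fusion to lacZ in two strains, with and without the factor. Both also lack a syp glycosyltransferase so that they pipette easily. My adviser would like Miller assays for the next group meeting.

My first thought was that a deletion present in both strains cancels out. That requires it not to interact with the regulator mutation, and I don't know that. With synthesis blocked, I could see convincing repression that shrinks to almost nothing in cells making Syp, even with the known syp regulators untouched. The evidence for this is slim and the mechanism unproven, but I can check directly.

I'll put the reporter into wild type and the regulator single mutant too, then grow all four together without shaking. The Syp-producing pair decides what I say about pellicles.

Clumps could mislead me as well, so I'll homogenize whole tubes and compare aliquots. Miller units are 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600). If lumps persist, I'll lyse thoroughly and normalize everything to protein.

I want fold changes and unit differences for both backgrounds, plus the two-way ANOVA interaction on log activity. An effect confined to the glycosyltransferase mutants means rebuilding them, then calling it background dependent if it holds. If the intact pair barely differs, I'll look at cellulose next.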